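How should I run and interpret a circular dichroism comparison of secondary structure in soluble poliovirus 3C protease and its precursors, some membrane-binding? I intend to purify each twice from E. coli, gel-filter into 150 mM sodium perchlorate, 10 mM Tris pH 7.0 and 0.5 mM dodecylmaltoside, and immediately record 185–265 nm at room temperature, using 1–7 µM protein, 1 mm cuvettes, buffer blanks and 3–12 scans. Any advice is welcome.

Let's imagine we reported a false structural difference despite clean blanks and matching preparations. Could detergent have unfolded 3C? At 0.5 mM, dodecylmaltoside is about three times its critical micelle concentration, giving roughly a few micromolar micelles. It is mild and nonionic, however, and rarely disrupts soluble folds. We would need substantial unfolding to change this comparison, so that is unlikely, and sharing one buffer is sensible.

A likelier unseen error is concentration, because a 20% mistake rescales the whole spectrum and can mimic altered helicity. We can contain that by measuring each final sample and comparing shapes as well as amplitudes. We could also be misled at the shortest wavelengths, where Tris and any chloride absorb, but perchlorate is transparent and the detector voltage will show us where to stop.

So we can run this as planned. We should aim for roughly 0.1 mg/mL, putting 3C near 5 µM, blank with column buffer, purge with nitrogen and trim to about 190 nm if needed. After converting to mean residue ellipticity, we fit every spectrum with the same reference set. We expect 3C to be β-rich, and precursor differences will reflect whole-chain averages, including their added domains, without necessarily implying that 3C refolds.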